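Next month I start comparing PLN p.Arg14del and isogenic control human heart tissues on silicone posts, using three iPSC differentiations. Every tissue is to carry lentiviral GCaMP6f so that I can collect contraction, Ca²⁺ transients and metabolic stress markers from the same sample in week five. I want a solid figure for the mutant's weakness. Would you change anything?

Yes, keep half of each line's cells free of virus in every differentiation. Weeks of GCaMP6f make these mutants stronger and reduce several stress markers, so labelling everything would hide part of the disease.

Handle the sensor as a treatment of its own in both genotypes. Measure contraction on one rig at equal age, pacing and bath Ca²⁺. From the unlabelled tissues, report the stress markers and the deficit, 1 − (mean mutant force / mean control force). Reserve the labelled half for transients, reported as measured with the sensor present.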